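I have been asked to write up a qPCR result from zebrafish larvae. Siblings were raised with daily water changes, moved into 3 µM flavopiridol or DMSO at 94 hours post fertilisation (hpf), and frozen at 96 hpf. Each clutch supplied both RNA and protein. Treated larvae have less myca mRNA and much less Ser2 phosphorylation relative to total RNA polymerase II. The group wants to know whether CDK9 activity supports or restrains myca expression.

A 96 hpf harvest makes me ask how long the animals had to adapt. When larvae spend days in flavopiridol, phospho-Ser2 can return to normal despite daily dosing, while Cdk9 accumulates and gata4 swings from low to high. In cancer cells on other CDK inhibitors, a transcript can even bounce back within a day with phosphorylation still down. After a long exposure, I would therefore need RNA and activity measurements from both the first hours and the harvest.

These larvae, though, went into the drug at 94 hpf. Two hours of exposure already makes this an early sample, and the matching blot shows that the target was inhibited when the RNA was taken. I have no reason to request a time course.

I will calculate fold changes against DMSO siblings as usual, using stable reference transcripts and treating clutches as replicates. I will write that acute flavopiridol lowers myca mRNA, consistent with CDK9 supporting its expression. Because the drug also inhibits other kinases, I will stop short of claiming direct regulation.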